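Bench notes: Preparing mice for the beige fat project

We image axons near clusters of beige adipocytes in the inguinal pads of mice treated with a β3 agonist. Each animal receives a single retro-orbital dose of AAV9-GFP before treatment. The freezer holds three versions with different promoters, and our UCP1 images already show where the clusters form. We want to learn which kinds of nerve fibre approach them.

1. Take the EF1α stock, because it labels both TH and CGRP fibres with less adipocyte fluorescence than CAG.
2. Leave the hSyn1 stock. It can overlook both types even though most nerves here express synapsin, and GFP antibodies cannot compensate.
3. Inject 1e12 vector genomes and harvest after four weeks, allowing the reporter to accumulate.
4. Counterstain for TH and CGRP, because EF1α is not neuron-specific.
5. In your first pads, check what proportion of each fibre type contains GFP, since other groups have had mixed outcomes.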